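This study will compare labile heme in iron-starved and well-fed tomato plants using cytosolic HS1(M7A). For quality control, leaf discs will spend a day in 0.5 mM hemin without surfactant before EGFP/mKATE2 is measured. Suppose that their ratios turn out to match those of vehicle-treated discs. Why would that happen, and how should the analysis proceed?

A functional HS1(M7A) sensor gives just this flat response in Nicotiana benthamiana discs. The reason is unknown: hemin might enter poorly, remain ferric, or be rapidly bound or degraded. Laboratories do not all obtain the same outcome, and tomato needs its own test. We will therefore infer neither sensor failure nor hemin exclusion from an unchanged ratio.

In N. benthamiana, 5-aminolevulinic acid (ALA) increases labile heme and gabaculine decreases it, so we will try both here. Age-matched discs will receive hemin, 1 mM ALA in 20 mM Tris at pH 7.4, or the corresponding vehicles for 24 hours in darkness. Briefly dipped discs will control for light absorption by surface hemin. Another set will receive 250 µM gabaculine in PBS, or PBS alone, for 24 hours. We will image the interiors of rinsed discs.

Hemin will qualify if its ratios fall reproducibly below vehicle and dip values. If neither hemin nor ALA lowers the ratio, we will troubleshoot. If only ALA does, we will base quality control on ALA and gabaculine.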